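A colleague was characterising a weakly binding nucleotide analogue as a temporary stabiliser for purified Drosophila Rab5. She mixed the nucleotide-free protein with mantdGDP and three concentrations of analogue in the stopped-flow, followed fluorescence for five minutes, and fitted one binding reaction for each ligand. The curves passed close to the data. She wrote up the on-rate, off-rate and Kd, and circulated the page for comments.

Fitting two reactions is where nearly everyone would begin, but it makes the analogue responsible for all delayed binding. Protein that slowly emerges from a non-binding state gives a similar signal. Ignoring it should raise the apparent on-rate and, if emergence is slower than replacement, lower the off-rate. The evidence for such a state comes from fitting KRas kinetics, so her Rab5 needs its own test. The first two steps below matter most.

1. Acquire five minutes of data with 1 µM protein, 1 µM probe and no analogue. Use the same preparation and millimolar Mg²⁺ concentration for traces with about 0.5, 1 and 3 µM analogue.

2. Fit the analogue-free data to single-step association by numerical integration. Expect a hyperbolic tail from equimolar reactants, and count only a rise beyond it as evidence.

3. Write R + M ⇌ RM for probe and R + C ⇌ RC for analogue. If step 2 showed an extra rise, add N ⇌ R, where non-binding N becomes competent R at rate ka and returns at rate kb.

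4. Set the initial competent fraction to ka/(ka + kb). Use 0.75 and on-rates of 5 µM⁻¹ s⁻¹ as adjustable guesses. Fix the probe's off-rate, which these traces cannot determine. About 10⁻⁴ s⁻¹ suits Ras, but check it for Rab5.

5. Fit all four traces at once with shared constants, using signal = offset + scale × [RM]. Confirm that every trace is reproduced, then divide the analogue's off-rate by its on-rate to obtain Kd.

6. Run GDP as the competitor. It should depress the plateau, which a weak analogue barely does. While GDP stays bound, a surviving slow phase is not replacement.

7. If conversion and replacement occur on similar timescales, verify the off-rate by displacing preloaded analogue with saturating probe. If the analogue only retards binding and adds no phase, quote Kd alone.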